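Detergent lysis is meant to reveal how much enzyme is enclosed in liposomes, tiny membrane bubbles. Enclosed enzyme is presumed silent until the bubbles burst. In certain freeze-dried liposomes, however, the clot-dissolving enzyme tPA already cleaves small test substrates while enclosed. The baseline reads high, and bursting adds little.

Likewise, software can be set to erase the natural variation in a speaker's vowels before playing them through headphones. Roughly half can survive, probably because tracking and filtering are imperfect. Speakers who go on correcting their vowels may then seem, wrongly, not to rely on hearing.

The mechanisms differ, but each comparison depends on a "zero" condition that contains plenty of activity.

**Exercise**

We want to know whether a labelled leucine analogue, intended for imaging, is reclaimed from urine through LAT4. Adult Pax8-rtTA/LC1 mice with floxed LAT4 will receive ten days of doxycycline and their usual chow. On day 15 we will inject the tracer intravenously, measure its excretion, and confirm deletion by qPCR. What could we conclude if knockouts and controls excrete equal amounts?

**Solution**

The knockout serves as the no-transport condition, though its transporter content is unknown. Any activity left in such a baseline narrows the difference being sought. These mice correspond to the intact liposomes, and equal excretion to the unchanged speech. Long-lived tubular cells still hold around two-thirds of their cortical LAT4 at this stage, despite losing most of the mRNA. We could therefore reject the tracer's true route.

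Here, unlike in either parallel, waiting helps. Add a doxycycline booster on days 28–30 and inject at about five weeks. Immunoblot membranes from cortex and medulla separately, since whole kidney can conceal the slower cortical loss. Calculate depletion as one minus the knockout-to-control ratio of normalized signal, aiming for about 0.9 in cortex. Normal chow masks much of the defect for natural substrates and may do so for the tracer, so compare isocaloric 18% and 40% casein groups, started by day 28.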